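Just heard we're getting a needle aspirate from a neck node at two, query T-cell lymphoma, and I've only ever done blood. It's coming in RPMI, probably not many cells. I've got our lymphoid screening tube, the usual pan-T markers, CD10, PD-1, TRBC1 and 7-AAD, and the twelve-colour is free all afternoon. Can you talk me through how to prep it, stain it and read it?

Treat it much like blood, but wash less and put most of the cells into one T-cell tube. Before two, check compensation, including 7-AAD, and confirm that cytology has its own material.

To prepare and stain it:

- Rinse the container, tease apart any fragments, and filter through 70 µm mesh if clumpy. Spin at 300 to 400 g for five minutes, pipette off the supernatant, and wash once in PBS with 0.5% BSA.
- Resuspend in about 200 µL and count. Use ammonium chloride lysis only if it's visibly bloody.
- Combine CD45, CD2, CD3, CD4, CD5, CD7, CD8, CD10, PD-1 and TRBC1, fluorochromes permitting, leaving room for 7-AAD. Use your blood volumes on 100 µL, ideally containing at least 100,000 cells, for 15 to 20 minutes in the dark.
- Use about a third of the sample for the screening tube, since B-cell lymphoma is commoner. Wash that portion twice more for clean light chains. If cells are very scarce, run the T-cell tube first.
- After staining, wash once, resuspend in 250 µL and add 7-AAD to the T-cell tube for ten minutes. Avoid fixative, including fixing lysis solutions, which spoils the viability stain. Acquire promptly and collect nearly everything.

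Gate live CD45+ singlets, keeping scatter generous for large cells. Look for a cluster with altered pan-T markers, then assess its TRBC1 against the normal T cells. Over 85% or under 15% positive supports clonality, though I'd be wary with fewer than about 200 events. A single dim peak across that abnormal cluster is suggestive, but dim TRBC1 alone can be a staining artefact, even in benign samples. If that's the only finding, report it as indeterminate and suggest dual TRBC1/TRBC2 staining or T-cell receptor PCR. TRBC1 is only interpretable this way on surface CD3+ alpha-beta cells, so consider gamma-delta cells before calling a negative population clonal.

Look particularly for CD4+ cells with bright PD-1, CD10 and dim or absent CD3, which suggest follicular helper lymphoma. Reactive follicular helper cells can also express PD-1 and CD10, but have mixed TRBC1.

Report a scanty or mostly dead sample as limited or inadequate. Even a good negative aspirate can't exclude lymphoma, so a suspicious node still needs a core or excision biopsy.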